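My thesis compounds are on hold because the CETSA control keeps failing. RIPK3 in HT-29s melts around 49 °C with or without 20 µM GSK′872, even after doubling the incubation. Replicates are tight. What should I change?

I'd change the assay. GSK′872 can bind RIPK3 without measurably stabilising it in cells, as your tight, overlapping curves suggest, so it isn't a usable CETSA control and longer incubation won't help. It does shift and inhibit the recombinant human kinase domain, so take your compounds off hold and test them there. Run a SYPRO Orange thermal shift, titrating threefold down from 30 µM with 30 µM GSK′872 as the control, then confirm by ADP-Glo or ATP-site competition.

Your compounds may still shift RIPK3 in cells. If you try them, include these checks:

1. Prevent washout. Keep compound in the harvesting and heating buffers, or dose cells already in suspension, because reversible inhibitors can escape during trypsinisation.
2. Check the workflow. Run 10 µM Nec-1s and blot RIPK1, which should shift. If it doesn't, revisit heating and clarification, starting with three minutes of heat and 20 minutes at 20,000 g.
3. Confirm the RIPK3 band. It should run near 57 kDa and be absent from RIPK3-negative cells such as HeLa.

Try one dose response at 51 to 52 °C, where modest stabilisation is easier to see, then stop optimising. A reproducible, dose-dependent shift supports engagement, but a flat curve can't exclude it. For those compounds, use RIPK3 NanoBRET, backed by phospho-RIPK3 and phospho-MLKL blots, remembering that RIPK1 inhibition also lowers both signals.

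Before reusing your GSK′872 stock, check that 3 µM protects your HT-29s from TNF, Smac mimetic and zVAD. Replace it if it doesn't.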